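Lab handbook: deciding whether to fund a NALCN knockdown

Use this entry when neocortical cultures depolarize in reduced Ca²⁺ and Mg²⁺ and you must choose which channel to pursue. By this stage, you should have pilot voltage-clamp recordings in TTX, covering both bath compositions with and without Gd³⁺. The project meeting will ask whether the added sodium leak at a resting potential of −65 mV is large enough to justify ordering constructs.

A quick reading at −65 mV could wrongly eliminate NALCN. Reducing divalents may also turn on a Gd³⁺-sensitive outward current, leaving almost no net signal despite a real leak increase.

1. Collect steps between −100 and −50 mV with leak subtraction disabled, because one voltage cannot expose the cancellation.
2. At each voltage, subtract the low-divalent response in Gd³⁺ from the response without it. This isolates the blockable gain, D(V).
3. Examine the reversal, since a value far below 0 mV indicates an opposing current. A straight line aimed at 0 mV permits a direct reading.
4. Otherwise, use 0.65 × D(−100), which rescales the least contaminated measurement by driving force. If D(V)/V has not flattened at the negative end, try more negative steps and leave the question open.
5. Bring both scaled and direct values to the meeting, and treat neither as a ceiling. Scaling assumes constant conductance, but expressed NALCN can conduct less when hyperpolarized.
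6. Favor the knockdown if a gain up to about three times the estimate would matter. It will also reveal whether other Gd³⁺-sensitive channels inflated the number.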